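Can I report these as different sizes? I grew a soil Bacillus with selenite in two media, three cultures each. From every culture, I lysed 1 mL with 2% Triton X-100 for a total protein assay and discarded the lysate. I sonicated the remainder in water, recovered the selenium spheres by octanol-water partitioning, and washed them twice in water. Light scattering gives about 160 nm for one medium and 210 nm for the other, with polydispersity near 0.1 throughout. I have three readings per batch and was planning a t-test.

Diameters like yours come from fluctuations in scattered light as particles diffuse. The instrument converts diffusion speed into a hydrodynamic diameter, which includes the selenium core, its natural cap and any neighbors stuck to it.

That last contribution needs special attention when the particles have been treated with detergent. A wash in 2% Triton removes less of the lipid-rich cap than boiling 10% SDS, yet can cause more aggregation. SDS is unpredictable too, giving anything from no significant size change to stepwise growth, for unknown reasons. Findings vary between laboratories, so anyone using either treatment should check cap composition and aggregation separately.

Your Triton, however, went into a sample that you threw away. The particles you sized never met detergent, so your planned comparison is appropriate.

1. Confirm that all six batches were read in water at the same temperature, at similar concentrations and with the same instrument settings.
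2. Inspect the correlation curves and size distributions for dust or drift, as you normally would. Polydispersity near 0.1 indicates a distribution narrow enough for the average diameter to be useful.
3. Average the three readings for each batch. This leaves three independent values per medium.
4. Calculate the mean, m, and standard deviation, s, for each medium.
5. Run Welch's test, with t = (m₁ − m₂)/√(s₁²/3 + s₂²/3). Let your software calculate the degrees of freedom and the 95% confidence interval for the difference.
6. Plot all six batch values, and report the difference, its interval, the polydispersity and your purification procedure.

If the interval excludes zero, you can say that the two media yielded particles with different hydrodynamic diameters. You do not need extra detergent controls or cap assays to support that statement.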